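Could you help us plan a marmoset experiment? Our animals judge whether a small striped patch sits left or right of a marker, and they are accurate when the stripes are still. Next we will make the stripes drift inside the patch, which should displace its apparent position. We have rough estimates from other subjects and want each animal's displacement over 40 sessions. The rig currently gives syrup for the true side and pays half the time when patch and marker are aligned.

Your animals' choices will reflect both apparent position and whatever strategy earns syrup. Random payment at alignment leaves lopsided errors elsewhere, so they can learn to offset the drift's effect.

Keep still patches interleaved, defining their perceptual shift as zero. Using your existing estimates as priors, refit after every trial, with a perceptual shift for each drift direction and one side bias shared by all conditions. Pay for "right" when the patch lies right of that direction's estimated shift, and "left" otherwise, leaving side bias out. This approach is only lightly tested, so track whether the shifts dwindle.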